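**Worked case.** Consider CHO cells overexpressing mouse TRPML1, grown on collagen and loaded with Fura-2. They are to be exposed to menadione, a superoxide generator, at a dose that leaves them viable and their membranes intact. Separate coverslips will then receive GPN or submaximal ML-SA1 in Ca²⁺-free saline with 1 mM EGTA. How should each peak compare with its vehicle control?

**Solution.** Leakage from dying cells can be set aside, because the dose leaves membranes intact.

Notice instead that a single treatment can affect both a reservoir and its valve. Outflow is roughly the product of opening and driving force, so a modest fall in one can be overtaken by a large rise in the other.

GPN roughly samples the reservoir, whereas ML-SA1 works through the oxidant-sensitive valve, TRPML1. Predicting that both peaks must fall together could therefore get the second one backwards.

Sustained ROS activation by CCCP reduces the GPN response and increases the ML-SA1 peak despite overexpression, probably because sensitization dominates a partial leak. The tentative prediction for menadione is the same split. To test it, subtract baselines and divide treated by vehicle peaks for each probe. GPN below one with ML-SA1 above one would point to a tonically active channel. If both are below one, depletion is likely, but sensitization remains possible and calls for endolysosomal patch clamp.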